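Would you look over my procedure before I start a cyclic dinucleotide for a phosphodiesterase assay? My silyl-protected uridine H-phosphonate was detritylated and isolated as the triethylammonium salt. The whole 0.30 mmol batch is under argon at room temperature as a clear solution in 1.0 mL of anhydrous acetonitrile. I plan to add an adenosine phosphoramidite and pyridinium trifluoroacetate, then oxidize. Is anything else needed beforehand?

Your procedure is reasonable as written. Isolated triethylammonium H-phosphonates cause trouble when they remain largely undissolved in acetonitrile. In that case, changing activators does little, and treatment with dichloroacetic acid followed by pyridine is worthwhile even without a trityl group. Your batch is already a clear solution at 0.3 M, about three times the coupling concentration, so that reason for treating it is absent.

Go ahead with your normal charge of pyridinium trifluoroacetate. You do need this activator, because your isolated salt brings no pyridinium dichloroacetate with it. Use 0.39 mmol of phosphoramidite in dry acetonitrile, bringing the total volume to about 3 mL, and stir at room temperature for 10 minutes. As with any new pairing, you can run a small portion first.

Examine a dry aliquot by phosphorus NMR. The new phosphite triester should appear around 140 ppm, while the H-phosphonate should remain at roughly 0–6 ppm. Then oxidize with 0.90 mmol of tert-butyl hydroperoxide for 30 minutes and proceed to your customary quench, detritylation and ring closure.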